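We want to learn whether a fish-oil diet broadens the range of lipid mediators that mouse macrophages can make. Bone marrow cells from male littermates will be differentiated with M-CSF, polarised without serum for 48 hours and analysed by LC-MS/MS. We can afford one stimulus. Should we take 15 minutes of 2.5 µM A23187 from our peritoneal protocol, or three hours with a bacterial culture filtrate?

**Best answer:** Notice that a setting chosen for one target would be deciding what counts as present in another. Systems differ in how hard they must be pushed, and an underdriven one looks much like an incapable one. Protein chemists meet this with the enzyme CaMKII: the spin that collects its alpha clusters leaves most beta clusters floating, probably because they are smaller or less dense, so beta seems not to cluster.

Your borrowed setting is the ionophore treatment. If it leaves scarce products undetectable in both diet groups, you could wrongly conclude that the diet adds nothing.

In polarised marrow-derived macrophages, A23187 can indeed be a weak trigger. Sterile-filtered *Staphylococcus aureus*-conditioned medium can produce substantially more COX and 5-, 12- and 15-LOX products, perhaps because activation lasts longer, so make that your filtrate. Use one batch at 1% v/v for 3 hours at 37 °C, in PBS with 1 mM calcium chloride. Not every lab sees the advantage, so check your first preparation for viability and for induction over 1% uninoculated broth, and include a cell-free blank.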